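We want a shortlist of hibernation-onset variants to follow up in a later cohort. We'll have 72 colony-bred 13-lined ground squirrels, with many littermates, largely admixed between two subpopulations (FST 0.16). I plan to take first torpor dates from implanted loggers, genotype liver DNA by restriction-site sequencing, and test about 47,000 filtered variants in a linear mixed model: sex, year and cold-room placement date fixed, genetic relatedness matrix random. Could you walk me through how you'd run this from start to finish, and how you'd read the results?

Your animals bring both family structure and ancestry, so I first considered whether one relatedness matrix can handle both. A genome-wide matrix captures both, and an FST of 0.16 with extensive admixture is within what mixed models usually manage. Trouble would require a strong ancestry effect on onset that the matrix left unabsorbed. That is unlikely, and a QQ plot and a refit with the leading principal components should expose it.

Among the handling steps, surgery can disturb temperature, and the cold room helps trigger the very trait you are timing. Implanting well ahead and fitting placement date largely cover these, provided the loggers also catch any torpor before the move. The restriction enzyme has a side effect too: polymorphic cut sites drop alleles, making heterozygotes look homozygous. This affects a minority of loci and mostly costs power, so inspecting your top hits is enough.

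I would run it as planned. Calibrate the loggers, fix one torpor definition, such as the first fall to 25 °C, and keep lighting and feeding consistent. Freeze liver promptly and spread litters across library batches. Filter on depth, missingness and allele frequency, build the matrix, and fit your model, ideally leaving the tested chromosome or scaffold out of the matrix. Then group correlated hits into loci and check that none rests on one litter or a couple of animals.

Read the output as a ranking. Bonferroni significance is about 1 × 10⁻⁶, which with 72 animals requires a variant explaining roughly 30% of the variance, so few or no significant hits would be unsurprising. Carry forward perhaps 10 to 20 loci with their effect alleles and directions, expecting inflated effects, some false positives, and markers that only tag the causal sites. That is a suitable shortlist for your later cohort to test.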